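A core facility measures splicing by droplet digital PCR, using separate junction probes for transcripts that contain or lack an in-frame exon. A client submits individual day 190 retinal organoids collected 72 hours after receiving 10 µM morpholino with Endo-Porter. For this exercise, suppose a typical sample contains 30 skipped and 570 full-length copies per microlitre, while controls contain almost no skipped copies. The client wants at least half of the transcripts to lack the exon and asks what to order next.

**Question 1. How much skipping is present, and does the client need a different oligo?**

Percent skipping is 100 × skipped / (skipped + full-length), which here gives 5%. That is no reason to reject the oligo. However precise the count, it describes only the third day. Unlike monolayers, mature organoids can accumulate skipped transcripts for weeks, approaching a third by week four after one dose and passing half with weekly treatment. A stable oligo slowly reaching its target in nondividing cells could explain this, although that explanation is untested.

**Question 2. How should the next run be designed?**

First, rank acceptor-site and donor-site oligos in a brief concentration series, accepting that they may separate only at harmful concentrations. Next, set the working concentration by lactate dehydrogenase release, beginning near 10 µM. Going to 25 µM or beyond buys early skipping at the cost of toxicity.

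Then run single-dose and weekly-dose groups for at least four weeks, each with a matching control oligo. Log medium changes, which remove available oligo. Calculate skipping at every harvest and compare it with controls of equal age, since inclusion shifts during development. If the final value is the highest, the peak is still unknown, and finding it requires later samples. If the value is too low, try more time or doses first.

**Question 3. What must be checked before drawing biological conclusions?**

Confirm the loss of exon-containing transcript by quantitative PCR. Its percentage loss should approximate percent skipping when baseline inclusion is nearly complete and total transcript is stable. Measure total transcript and protein as well, because protein can fall while mRNA holds steady. Assess phenotypes from about week four, and compare them with a knockdown of every isoform before crediting the exon.

Finally, trust the client's own curve over these expectations. Their basis is slim, and they may fail with dividing cells, other chemistries or delivery methods, or products subject to nonsense-mediated decay.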